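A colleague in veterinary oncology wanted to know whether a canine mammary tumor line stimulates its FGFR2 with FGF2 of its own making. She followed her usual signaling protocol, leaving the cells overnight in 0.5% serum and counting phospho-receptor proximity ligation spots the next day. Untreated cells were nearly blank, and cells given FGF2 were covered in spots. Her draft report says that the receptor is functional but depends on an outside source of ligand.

Every well spent the night in low serum. That can suppress a cell's own FGF2 while leaving the receptor responsive, so her positive control cannot exclude a missed loop. She should repeat the assay in 10% serum, with and without an FGFR inhibitor, keep a parallel 0.5% arm, and stain untreated cells for FGF2 in both. If ligand and inhibitor-sensitive signal fall together, starvation probably interrupted a loop. Some FGF loops persist without serum, and findings vary between labs, so she must check this line. Her negative stands only if starvation preserves its FGF2.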